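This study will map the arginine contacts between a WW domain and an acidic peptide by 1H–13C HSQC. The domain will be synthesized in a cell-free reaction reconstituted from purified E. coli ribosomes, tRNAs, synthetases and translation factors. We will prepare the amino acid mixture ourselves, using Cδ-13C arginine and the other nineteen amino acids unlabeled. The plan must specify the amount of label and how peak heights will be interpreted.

We will use the standard arginine concentration for this reaction, after confirming that it comfortably exceeds the expected protein concentration multiplied by the number of arginines per chain.

Such a budget can mislead when label is fed to living E. coli that make their own arginine. There, despite feedback inhibition, incorporation tends to stay low up to about 40 mg/L and to exceed 85% only at 80–120 mg/L, roughly twice the calculated need. Findings vary between labs, and anyone using cells should check that threshold in small cultures.

Our reaction contains purified translation components and no arginine biosynthetic pathway. The labeled stock is the only appreciable source of arginine, so a shortage would reduce protein yield without diluting the isotope. No extra allowance or dose series is needed.

We will take enrichment to match that of the reagent and confirm this during the routine intact-mass check. Peak heights will be corrected for protein concentration and scan count, and shift changes on adding peptide will be analyzed in the usual way.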